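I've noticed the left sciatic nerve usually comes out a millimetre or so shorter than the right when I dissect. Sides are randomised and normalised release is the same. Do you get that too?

I don't dissect myself, but a small, consistent side difference like that is unsurprising and nothing to worry about. The likeliest reason is handedness: your scissors approach the two legs at different angles, so the cut lands in a slightly different place, usually at the hip end where access is tightest.

Because sides are randomised and normalised release is the same, it shouldn't bias your comparisons. If you'd like a closer match, turn the animal so that your approach is similar on both sides, and cut at fixed landmarks such as the sciatic notch and the trifurcation. Don't pull on the nerve to gain the extra millimetre, since stretching can raise basal release. Otherwise, carry on as you are.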